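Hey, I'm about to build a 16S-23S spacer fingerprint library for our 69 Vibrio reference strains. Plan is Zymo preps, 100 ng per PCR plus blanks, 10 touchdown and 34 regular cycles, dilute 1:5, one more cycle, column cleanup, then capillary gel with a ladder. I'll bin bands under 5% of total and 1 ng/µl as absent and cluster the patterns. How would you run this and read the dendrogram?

Spacer fingerprinting relies on each peak representing a real amplicon length. That is easiest to satisfy in organisms with few, similar ribosomal operons, whereas Vibrio typically carries roughly eight to a dozen, with different spacers between conserved ends. After 44 cycles, these products can cross-anneal into heteroduplexes that migrate anomalously on a non-denaturing gel. They would matter if they exceeded the calling threshold, and untreated they easily could. However, the dilution and extra cycle address exactly this: with fresh primers, nucleotides and polymerase, the denatured strands are copied into matched duplexes. Residual artefacts should mostly be minor.

The many operons also raise the question of whether the cutoff discards real bands. A spacer present in one of ten operons contributes roughly 10% of the molecules, though less of the mass if it is short. Most real bands should therefore pass, while a few weak ones may hover near 5%. That could shuffle close neighbours but is unlikely to erase the differences between distinct patterns.

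The plan can be run as written. Make the 1:5 dilution into fresh complete PCR mix, allow a full extension, and avoid denaturing the products again before a non-denaturing run. Load similar amounts so that the 1 ng/µl floor means the same thing across strains, and confirm that the blanks are clean. Set size bins from the run-to-run variation of a repeated strain, apply the cutoffs consistently, and cluster presence and absence using Dice similarity and UPGMA.

Read the dendrogram as a map of fingerprint similarity for identification. Strains of one species should usually group together, with some variation within species, and the similarity between repeat runs sets the limit below which a split becomes meaningful. Deep branches should not be read as phylogeny, because equal-length spacers need not share a sequence. Ambiguous matches between close species can be settled by sequencing a housekeeping gene.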